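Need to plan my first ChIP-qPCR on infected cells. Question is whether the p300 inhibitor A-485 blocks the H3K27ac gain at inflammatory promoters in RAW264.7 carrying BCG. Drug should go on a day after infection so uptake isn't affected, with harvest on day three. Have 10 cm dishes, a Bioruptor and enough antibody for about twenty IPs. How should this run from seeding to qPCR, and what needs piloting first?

Pilot shearing first (10, 20 and 30 cycles, 30 s on/off, targeting 200 to 500 bp). Also test 0.3 to 3 µM A-485 by H3K27ac western and viability, then spend four IPs confirming the gain.

1. Seed about 1 million cells per dish for mock and BCG, each with DMSO or drug.
2. Infect next day at MOI 5 for 4 h, then wash.
3. Add drug at 24 h.
4. At 72 h, fix in 1% formaldehyde for 10 minutes, quench with 125 mM glycine and shear.
5. Save 5% input and use 2 µg antibody per IP. Three replicates take twelve.
6. Compare percent input at Tnf, Il6 and a gene desert, alongside IgG.

Use the remaining four on 24 h samples to distinguish blocking from reversal.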